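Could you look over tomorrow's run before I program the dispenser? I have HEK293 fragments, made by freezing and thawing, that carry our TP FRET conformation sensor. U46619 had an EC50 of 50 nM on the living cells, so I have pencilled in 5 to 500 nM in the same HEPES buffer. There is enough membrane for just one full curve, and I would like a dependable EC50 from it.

Change the program to eight half-log doses from 15 nM to 50 µM, solubility permitting. Fragmentation often costs prostanoid receptors affinity, even with a direct sensor and identical buffer, so anticipate an EC50 10 to 30 times higher, around 0.5 to 1.5 µM. Stopping at 500 nM could spend your only sample on the bottom half of the curve.

Findings vary between labs, so check for the shift by giving living cells the same series tomorrow. Normalize each curve only after you have seen it flatten at the top.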